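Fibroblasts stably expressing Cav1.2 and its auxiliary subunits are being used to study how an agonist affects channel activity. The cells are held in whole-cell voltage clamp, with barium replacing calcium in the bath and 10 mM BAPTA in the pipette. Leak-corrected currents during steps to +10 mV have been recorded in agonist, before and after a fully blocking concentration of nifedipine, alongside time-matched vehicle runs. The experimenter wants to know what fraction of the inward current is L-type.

The measured current is I(before) = I(L) + I(other). Full block leaves I(after) = I(other), so the L-type fraction is 1 − I(after)/I(before).

This derivation assumes that the drug adds no signal of its own. That can fail when imaging cytosolic Ca²⁺ in fibroblasts, because nifedipine alone may raise it and shift the baseline. Here, however, the signal is barium current at a controlled voltage, and BAPTA buffers internal Ca²⁺, so that problem does not arise. Calculate the fraction for each cell as usual, using the vehicle runs to allow for rundown.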